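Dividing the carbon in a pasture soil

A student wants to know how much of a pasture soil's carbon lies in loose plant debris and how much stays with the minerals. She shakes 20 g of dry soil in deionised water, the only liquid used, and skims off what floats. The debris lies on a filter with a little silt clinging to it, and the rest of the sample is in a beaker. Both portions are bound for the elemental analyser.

Rinse the debris as usual, returning the rinse water to the beaker, then dry, weigh and analyse both portions. Multiply each carbon concentration by its fraction's dry mass and divide by the 20 g of starting soil.

Rinsing becomes costly when a heavy fraction has been separated in sodium iodide or sodium polytungstate. Washing that sodium-saturated material releases organic matter, so it should be dried unwashed. This soil has met only water. No sodium was added, and there is no salt residue to allow for, so the ordinary preparation is right.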